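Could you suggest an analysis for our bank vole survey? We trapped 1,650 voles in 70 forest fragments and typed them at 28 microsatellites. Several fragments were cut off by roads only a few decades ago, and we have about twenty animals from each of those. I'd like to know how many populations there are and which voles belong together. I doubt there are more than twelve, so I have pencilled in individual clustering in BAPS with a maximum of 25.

Be prepared to use a maximum in the hundreds, even if twelve populations is right. BAPS also uses that number to limit how finely it divides the voles when the search begins. Your recently isolated fragments could be absorbed into bigger clusters at that stage and never recovered, leaving every replicate agreeing on too few populations.

Begin by clustering groups, with each fragment as a group. Ten runs at a maximum of 30 are a reasonable start, and arranging 70 fragments is far easier than arranging 1,650 animals.

Write down the best log marginal likelihood (logML), because this is your crucial check. A partition of fragments is also a partition of voles, and logML is calculated analytically, so the two levels compare directly if animals, loci and likelihood model are identical. With a uniform prior, the odds favouring partition A over B are exp(logML_A − logML_B).

Next, run replicated individual searches. If their best score is lower than the fragment score, they have missed the optimum, however well they agree.

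Take the maximum up through 100, 300, 500 and 800, scripting the runs across computers if necessary. Stop once the score has caught up with or overtaken the fragment score and no longer climbs. If it flattens below that score, keep going. Evidence for those exact settings is slim, so follow your own scores.

If your implementation accepts a starting partition, also give it the best fragment solution. That can succeed with a much lower maximum.

Keep whichever partition scores highest, see whether both routes place the same voles together, and estimate admixture only afterwards. Report all maxima and the scores at both levels.

If fragments contain heavily mixed animals, their score is a weak check, so rely on raising the maximum. Beating it never guarantees the global optimum, and you should inspect small clusters for littermates.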